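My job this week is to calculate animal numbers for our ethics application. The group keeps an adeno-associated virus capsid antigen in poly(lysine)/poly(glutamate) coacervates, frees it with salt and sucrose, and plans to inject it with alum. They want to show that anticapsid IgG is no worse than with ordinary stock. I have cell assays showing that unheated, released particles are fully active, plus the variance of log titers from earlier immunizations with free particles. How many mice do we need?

The answer depends most on the true titer ratio I assume. The cell assays tempt me to enter 1, or more if poly(lysine) acts as an adjuvant. I should expect a ratio below 1. Polypeptides that accompany the particles may block dominant epitopes while leaving cell entry intact, or take up space on the alum. The release solution might interfere too. Evidence is sparse and extends only cautiously to our capsid, so I need our own estimate.

1. I will request an unheated pilot with matched capsid and alum doses. Its arms will be free particles in buffer, the same in release solution, the same with polypeptides added, coacervate-derived particles, and polypeptides alone. The first four separate vehicle, polymer, and encapsulation effects. Alum-free arms, if affordable, will show whether a deficit outlasts removal of alum.

2. I will look for droplets at injection concentration and measure capsids in both phases.

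3. I will test for masking by comparing antibody binding in solution at equal capsid concentrations.

4. I will test for competition by pelleting alum and computing 1 − (supernatant antigen / total antigen), with an alum-free blank for sedimenting droplets.

5. I will titrate sera on native capsids to obtain R, the coacervate-to-free ratio of geometric mean titers, and its confidence interval.

6. With margin M fixed beforehand, I will calculate mice per group as roughly 2s²(1.96 + 0.84)² / (ln R − ln M)², where s is the standard deviation of natural-log titers. This gives 80% power at one-sided 2.5% significance, provided R exceeds M.

If R is truly at or below M, adding mice cannot rescue the claim. I would then propose stripping out the polypeptides before adding alum, or trying shorter chains, and check either untested fix by antibody response.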